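Some things matter only when something else is happening, so a quiet experiment will overlook them.

Switch on spinal astrocytes in an awake male rat, and it becomes oversensitive to touch. Do so under anesthesia, and it may wake with normal sensitivity, probably because the effect needs movement and touch during those first minutes.

Or take fungi engineered to secrete more enzyme. As germlings, they can be indistinguishable from their parent. After days of induction the better ones can be picked out, probably because their altered machinery counts only at high output.

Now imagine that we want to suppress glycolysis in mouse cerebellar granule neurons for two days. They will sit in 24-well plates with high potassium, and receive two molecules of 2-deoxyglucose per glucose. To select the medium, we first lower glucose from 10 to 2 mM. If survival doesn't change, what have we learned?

Only that uninhibited cells manage on 2 mM. They are our sleeping rat, our idle germling. With a competitor present they may need more, and we could blame glycolytic inhibition in general for deaths peculiar to our medium.

Won't the ratio keep things equal? In hippocampal neurons it doesn't. Scale down from 10 mM glucose and 20 mM inhibitor, which they can survive normally, and more die within 48 hours. For granule cells, we can only suspect as much.

So test 10/20, 5/10 and 2/4 mM, each against the same glucose with mannitol. Count dead nuclei past the two-day mark, and keep a mixture with no excess. If cells die, try raising the glucose.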